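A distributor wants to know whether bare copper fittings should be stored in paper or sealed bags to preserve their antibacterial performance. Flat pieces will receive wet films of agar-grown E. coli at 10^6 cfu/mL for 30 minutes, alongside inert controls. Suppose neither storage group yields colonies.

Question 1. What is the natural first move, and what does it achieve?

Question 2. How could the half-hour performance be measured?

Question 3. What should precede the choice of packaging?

Answer 1. Most people would shorten the exposure, but that changes the kill being compared.

Answer 2. Apply more cells, still agar-grown, because liquid-grown cells resist copper better. On metallic copper, wet-film E. coli shows no detectable loss of 30-minute log reduction between roughly 10^5 and 10^9 cfu/mL, so survivors increase.

Answer 3. Laboratories' density results disagree, so check both loads side by side for each group, using the same replicate cultures and one short exposure leaving countable survivors. If log10(control count / copper count) matches across loads within scatter, choose the packaging using the dense inoculum.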